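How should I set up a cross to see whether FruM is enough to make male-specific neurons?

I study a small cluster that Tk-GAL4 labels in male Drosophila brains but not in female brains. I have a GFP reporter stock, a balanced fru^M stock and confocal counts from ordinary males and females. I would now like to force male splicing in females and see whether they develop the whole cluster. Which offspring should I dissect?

Most people would cross fru^M to the reporter and dissect the fru^M/+ daughters. Those females specify this cluster incompletely, so you would underestimate what FruM can do. Dissect fru^M/fru^4-40 females instead. With the same single copy of fru^M placed over the deficiency, expect the male number, about five or six cells per hemibrain. Why the second allele matters is unresolved.

1. Build fru^4-40 into your reporter stock, recombining it with third-chromosome transgenes where needed, and then cross to fru^M.
2. Collect +/+, +/fru^4-40 and fru^M/fru^4-40 males as controls, along with females lacking fru^M. Keep any fru^M/+ females in their own group.
3. If you need to restrict labeling, use Otd-nls:FLPo. The fru^FLP knock-in is hypomorphic and would change the genotype under test.
4. Identify cells by their projections and FruM staining, recording faint ones too.
5. Compare counts per hemibrain across complete genotypes by ANOVA with Tukey's test.

A role for doublesex becomes more plausible if the females still fall short over the deficiency.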